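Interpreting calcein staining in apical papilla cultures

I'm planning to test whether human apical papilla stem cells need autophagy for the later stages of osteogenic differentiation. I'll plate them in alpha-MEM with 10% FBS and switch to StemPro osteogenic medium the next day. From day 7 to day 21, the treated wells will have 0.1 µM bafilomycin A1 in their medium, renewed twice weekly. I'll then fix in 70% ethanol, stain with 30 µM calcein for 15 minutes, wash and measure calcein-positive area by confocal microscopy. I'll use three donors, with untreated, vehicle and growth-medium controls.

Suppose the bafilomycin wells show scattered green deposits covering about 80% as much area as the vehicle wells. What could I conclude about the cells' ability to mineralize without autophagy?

Calcein binds calcium in mineral deposits however they formed. It labels matrix mineralized by living cells, but also calcium phosphate that precipitates on dead cells and membrane debris, which readily seed crystals in phosphate-supplemented osteogenic medium. Used after fixation, it says nothing about viability.

Bafilomycin blocks the vacuolar proton pump, disabling lysosomal and endosomal acidification along with autophagic degradation. A concentration of 100 nM is usual for flux assays lasting a few hours, and it commonly kills cultured cells within days. Fourteen days of continuous exposure is likely to kill much of your culture, leaving debris in a medium that favours calcification. None of your controls reproduces that combination.

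You therefore couldn't conclude that the cells retain 80% of their mineralizing ability without autophagy. The scattered deposits could well be largely dystrophic calcification on dying cells, plus any mineral laid down before day 7, and area alone can't separate these from active mineralization.

First find a dose or pulse schedule that blocks autophagic flux while preserving viability through day 21. Count nuclei, run live/dead staining on parallel unfixed wells, and include a day 7 baseline and wells killed at day 7 but kept in osteogenic medium. Comparable mineral around viable cells expressing late markers such as osteocalcin, ideally reproduced with inducible ATG5 or ATG7 knockdown, would support autophagy being dispensable at this stage.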